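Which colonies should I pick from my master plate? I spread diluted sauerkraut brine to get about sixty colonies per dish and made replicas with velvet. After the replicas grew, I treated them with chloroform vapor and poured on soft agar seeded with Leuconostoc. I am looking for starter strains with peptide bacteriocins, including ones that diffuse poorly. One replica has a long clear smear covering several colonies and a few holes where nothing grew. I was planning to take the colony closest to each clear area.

The closest colony may have made nothing. A poorly diffusing peptide can remain on the surface, where poured agar may wash it over other colonies and onto empty ground. One producer could account for both the smear and the holes, so keep that plate's master.

Photograph the whole replica and note where you poured, if you remember. Map clearing over colonies, continuous smears, and separate holes. Tracing the smear gives you candidates, but treat every colony under it as undecided.

What settles the matter is purifying those candidates and testing each on a separate plate, with an uninoculated plate overlaid as a control. If the source remains unclear, test every colony from that master. Mark the growth, pour from a recorded point, and do not swirl. Keep strains that inhibit repeatedly, even if the pattern differs each time, and do not rank them by smear length.

This explanation is inferred from limited observations in other bacteries, so vary the pouring direction between repeats. Smears that change direction accordingly support it, whereas matching holes in the control suggest a problem with your soft agar.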